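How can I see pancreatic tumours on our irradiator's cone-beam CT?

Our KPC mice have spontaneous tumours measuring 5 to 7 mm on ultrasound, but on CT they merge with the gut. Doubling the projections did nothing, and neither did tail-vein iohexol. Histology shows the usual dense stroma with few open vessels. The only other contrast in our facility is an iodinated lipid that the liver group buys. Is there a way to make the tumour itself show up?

Best answer: Your iohexol cleared within minutes, so you have only tested fast delivery. Fibrotic, poorly perfused KPC tumours can still slowly accumulate the liver agent Fenestra LC. If that is your lipid, inject the supplier's dose intravenously and scan 24 hours later, since at one hour you will mainly see vessels. Expect a patchy mass, in places as bright as liver, that can remain detectable for six days. Contour its dim parts too. The evidence is thin and qualitative, so first check a few mice against ultrasound.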